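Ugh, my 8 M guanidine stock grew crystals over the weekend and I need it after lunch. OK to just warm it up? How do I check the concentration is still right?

Yes, warming it is fine. At 8 M, guanidine hydrochloride is close to its room temperature solubility limit, so a cool weekend is enough to crystallise it.

1. Stand the bottle in a 37 °C bath for 15 to 30 minutes, capped, and swirl occasionally. Don't take any out until every crystal has dissolved, including those around the neck, because the liquid will be under strength.
2. Let it cool to room temperature and mix well.
3. Measure the refractive index of the stock and of the water or buffer it was made in. Calling the difference d, the molarity is 57.147d + 38.68d² − 91.60d³. For 8 M, expect a difference of about 0.131, or a reading near 1.464 if made in water.

Without a refractometer, weigh 1 mL a few times using a pipette you've checked with water. It should be about 1.18 to 1.19 g, though this only catches sizeable errors. That's enough for routine unfolding, and if the cap was tight the concentration won't have changed anyway. For equilibrium denaturation curves, borrow a refractometer and use the measured value.

If crystals return on cooling, warm it again and dilute three volumes to a final four. The resulting 6 M stock stays dissolved, provided that is strong enough once you've added your protein.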